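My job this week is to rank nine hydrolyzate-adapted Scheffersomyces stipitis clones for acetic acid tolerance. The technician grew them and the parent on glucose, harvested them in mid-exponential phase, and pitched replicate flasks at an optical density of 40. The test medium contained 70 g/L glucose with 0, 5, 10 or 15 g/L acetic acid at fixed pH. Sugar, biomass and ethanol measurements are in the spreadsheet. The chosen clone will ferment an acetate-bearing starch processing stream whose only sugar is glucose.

The obvious move is to calculate specific sugar uptake and sort the clones against the parent. Before doing that, I should consider whether one kind of inoculum is enough.

It might not be if these were xylose fermentations. Glucose represses xylose metabolism, and an adapted clone may excel at turning it on under acid stress without being any faster once induced. Dense inocula raised on the two sugars can then give different winners, so I would ask for both.

Here, though, the sugar is glucose in the preculture, the assay and the production stream. Xylose metabolism is never called upon, and skill at inducing it has no bearing on this choice. The technician's design answers the question.

I will calculate q = glucose concentration decrease / (hours × mean biomass concentration), starting at inoculation and stopping at the last sample when every flask still had sugar. Then I will express each rate relative to the parent at the same acid level, check replicate scatter and ethanol yield, and send the leaders for a run in the real stream.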